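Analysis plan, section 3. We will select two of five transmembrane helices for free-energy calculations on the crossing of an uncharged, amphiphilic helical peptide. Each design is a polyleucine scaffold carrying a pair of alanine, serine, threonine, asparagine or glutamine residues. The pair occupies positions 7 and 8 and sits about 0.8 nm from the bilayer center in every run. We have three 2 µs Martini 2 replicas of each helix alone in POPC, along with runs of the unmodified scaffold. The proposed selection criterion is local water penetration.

We will rank by water penetration as proposed. That criterion misleads when designs place polar residues at different depths, because residues near the midplane ease crossing by depleting lipid tails while admitting little water. Such a series needs a central tail count. Our five pairs share one location and differ only in residue type, so hydration is a suitable guide.

After excluding any helix that leaves the transmembrane state, we will average the number of water beads within 2.5 nm of the helix laterally and 2.0 nm of the membrane center vertically. Each design's score will be this mean minus the mean for the unmodified scaffold. Because the substitutions are off center, we will also report each leaflet separately. Gaps smaller than the replica error will be treated as ties, and the two highest scorers will advance.

Results with this kind of screening are mixed across laboratories. The analyst should therefore check that the calculated barriers follow the water ranking, with the scaffold as a baseline, before reporting a preferred design.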